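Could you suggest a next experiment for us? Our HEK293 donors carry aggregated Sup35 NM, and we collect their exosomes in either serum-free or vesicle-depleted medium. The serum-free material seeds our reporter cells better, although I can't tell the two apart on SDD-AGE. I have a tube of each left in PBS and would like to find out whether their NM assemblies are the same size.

Most people would try a filter trap next, but it favors large aggregates and, like SDD-AGE, can miss marked differences in small oligomers.

Instead, equalize NM between your samples and expose the unlysed exosomes to 0.005% glutaraldehyde at 37°C for 15 minutes. Stop with Tris, and only then add detergent. Immunoblot after SDS-PAGE and compare the oligomer ladders.

Process exosomes and lysate from cells with only soluble NM alongside them. Those exosomes may smear despite a clean lysate lane, so omitting them could lead you to mistake background for aggregates.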